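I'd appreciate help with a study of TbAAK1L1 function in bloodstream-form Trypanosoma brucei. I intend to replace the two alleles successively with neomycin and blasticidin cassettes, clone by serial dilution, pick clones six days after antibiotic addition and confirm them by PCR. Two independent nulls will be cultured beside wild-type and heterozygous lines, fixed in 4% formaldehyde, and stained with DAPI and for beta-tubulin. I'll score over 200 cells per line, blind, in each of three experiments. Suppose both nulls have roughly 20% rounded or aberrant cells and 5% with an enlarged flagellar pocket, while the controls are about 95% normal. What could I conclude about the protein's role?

I first wonder whether transfection or cloning could have produced the abnormal cells. That would require the same incidental defect in two independent nulls while sparing the heterozygote, which also went through selection. This seems unlikely, provided PCR shows loss of the coding sequence as well as correct integration. Fixation or overgrowth can distort trypanosomes too, but parallel handling at matched densities should not turn about 5% abnormal cells into 20% or more only in the nulls.

Next I ask how specific the enlarged pocket is. In bloodstream forms, it is the classic result of impaired endocytosis, but it can also follow flagellar or division defects. At 5%, alongside more widespread shape changes, it could readily be secondary. That limits the mechanism I can claim without undermining the phenotype.

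I would conclude that TbAAK1L1 is dispensable for viability in culture but contributes to normal cell morphology, with one allele sufficient and an incompletely penetrant defect when both are lost. The pockets suggest a role in endocytosis or pocket homeostasis without establishing it. An add-back would secure the attribution, and measuring transferrin or concanavalin A uptake in normally shaped null cells would test whether the trafficking defect comes first.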